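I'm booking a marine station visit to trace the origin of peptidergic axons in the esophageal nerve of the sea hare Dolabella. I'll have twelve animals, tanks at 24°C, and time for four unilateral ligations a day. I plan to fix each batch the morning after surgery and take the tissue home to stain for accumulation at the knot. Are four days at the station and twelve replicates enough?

Both numbers depend on that next-morning endpoint, which gives an unfamiliar system only as long as a speedy one would need. If it lags, every replicate will agree on the same false negative. Biochemists face this with TANGO2-family proteins, which can appear unable to bind heme in a quick scan because the telltale absorbance takes hours to grow. You could get home with twelve unchanged nerves and no way to extend the experiment.

The nearest guide I know is one peptide in the Aplysia esophageal nerve at about 15°C. There, a day changes nothing, two days are unreliable, and three produce fading on the side disconnected from the cell bodies, probably as the axons degenerate. The accumulation predicted by transport rates may never show. Your species and warmer water could shift the timing, so treat this visit as a time course.

Book eight days. Operate first on four animals to be kept for six days, then on four to be kept for three, and finally on four to be kept for two. Fix both nerves attached to the ganglion, and score each tied segment for lost staining against its untied partner. Decide on further replicates once you know which interval gives consistent fading.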